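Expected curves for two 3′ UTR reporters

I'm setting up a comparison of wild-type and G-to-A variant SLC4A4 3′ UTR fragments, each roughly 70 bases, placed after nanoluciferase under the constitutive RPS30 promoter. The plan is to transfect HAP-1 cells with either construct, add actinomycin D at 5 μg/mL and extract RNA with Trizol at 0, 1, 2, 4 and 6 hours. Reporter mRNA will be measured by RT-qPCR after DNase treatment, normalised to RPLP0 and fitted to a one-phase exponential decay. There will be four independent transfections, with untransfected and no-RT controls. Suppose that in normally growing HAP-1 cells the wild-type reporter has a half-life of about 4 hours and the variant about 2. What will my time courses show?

Actinomycin D stops transcription of RPLP0 as well as the reporter, so your reference is also decaying. The rate you fit will be the reporter's decay rate minus that of RPLP0.

This would matter if RPLP0 had a half-life of only a few hours, but ribosomal protein mRNAs are generally long-lived in mammalian cells. Taking roughly 24 hours as an illustration, true half-lives of 4 and 2 hours would appear as about 4.8 and 2.2 hours. That is a modest shift in the same direction for both constructs, and it leaves the difference between their decay constants unchanged. It does not alter the comparison.

You should therefore see two falling, approximately exponential curves, with the variant decaying about twice as fast. Relative to time zero, the wild type should be at roughly 84%, 71%, 50% and 35% at 1, 2, 4 and 6 hours. The variant should be at roughly 71%, 50%, 25% and 13%. Measured values may sit slightly above these because of the slow loss of RPLP0.

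Actinomycin D at 5 μg/mL shuts down transcription quickly, and six hours covers one and a half wild-type half-lives and three variant half-lives, which is enough to fit both. Scale each transfection to its own time zero and compare the fitted decay constants across the four replicates. The curves should be clearly separated by 2 to 4 hours, giving half-lives near 4 and 2 hours.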